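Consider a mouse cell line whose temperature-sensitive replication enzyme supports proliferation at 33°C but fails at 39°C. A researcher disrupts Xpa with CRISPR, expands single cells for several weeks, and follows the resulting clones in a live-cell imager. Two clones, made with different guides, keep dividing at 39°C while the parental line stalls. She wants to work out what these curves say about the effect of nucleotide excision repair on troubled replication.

Measure the enzyme at 39°C in the very clones that were imaged. The need for this follows from how the curves arose.

Heat often stops such cells by destabilizing the mutant protein. Growth can therefore improve either because cells tolerate the shortage or because the shortage has ended. An imager records both as more cells.

Now consider the clones' history. Faulty replication can generate mutations, and weeks of expansion favor variants with more enzyme, potentially even at 33°C. Different guides control for off-target cutting, but both clones underwent the same selection. Each step below removes part of the remaining ambiguity.

1. To observe the shortage directly, grow wild-type cells, the parent and both clones at 33°C. Shift them until a time course shows that the parent's enzyme is depleted, then immunoblot with a loading control.

2. Compare each clone with the parent. A clone that retains the enzyme cannot show how cells manage without it, so report its growth as associated with restored protein and leave repair out of the conclusion.

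3. If the pathway causes harm, disabling it elsewhere should help too. Target another repair gene such as Xpc, which covers the global branch, avoiding Ercc1 because it also acts in crosslink repair and recombination.

4. If the knockout suffices, rescue should be typical of newly edited cells. Fresh edits thus serve the purpose of fresh tetrads in yeast. Blot rare survivors, and consider depleting the enzyme independently with a degron.

5. Because the knockout might itself alter abundance, extra enzyme does not prove a suppressor. Backcrossing is unavailable, so re-express Xpa and sequence the conditional allele.

A pathway role follows when the enzyme stays low, other knockouts agree, and rescue accompanies fresh edits and reverses on re-expression. A blot cannot exclude recovered activity or bypass, and for a stable but inactive enzyme the genetic tests must decide.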